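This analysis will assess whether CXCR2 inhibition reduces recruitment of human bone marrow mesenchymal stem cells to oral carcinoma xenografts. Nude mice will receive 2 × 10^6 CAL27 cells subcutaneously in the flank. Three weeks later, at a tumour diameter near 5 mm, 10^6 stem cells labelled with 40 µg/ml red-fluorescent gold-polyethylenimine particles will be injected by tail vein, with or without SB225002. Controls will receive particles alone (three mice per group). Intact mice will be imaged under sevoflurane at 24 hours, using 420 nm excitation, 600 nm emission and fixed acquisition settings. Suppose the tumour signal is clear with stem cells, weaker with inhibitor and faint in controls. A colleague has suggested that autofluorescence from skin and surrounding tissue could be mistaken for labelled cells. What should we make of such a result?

Let's start with what the camera sees. Light at 420 nm excites native fluorophores, and some of their emission reaches 600 nm, so our colleague is right that there will be background. But to explain this result, that background would have to be strong in mice given stem cells, weaker with inhibitor and faint with particles alone. All three groups have the same skin, tumour type and acquisition settings. The controls already show us autofluorescence plus any free-particle uptake, and the sum is faint. We would need the stem cells to raise native fluorescence several-fold within a day, which is much less likely than their label supplying the signal.

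Next we should consider depth. Haemoglobin absorbs strongly near 420 nm, so we are sampling roughly the outer millimetre or less of tissue. That would prevent us from counting cells throughout a 5 mm tumour. To create the inhibitor effect, however, it would require a systematic change in tumour depth, blood content or cell position. With similar subcutaneous tumours and only 24 hours of treatment, a large optical difference is unlikely.

Finally, we are following particles, and some injected cells will lodge in the lungs, die and release them. Could that label light up the tumour? The particle-only group suggests that free label accumulates poorly there. Carriage by phagocytes remains possible, but it would have to deliver a substantial share of the signal within a day, making it a less likely explanation than direct arrival.

We can therefore read the result as evidence that labelled stem cells reach the tumour and that SB225002 reduces their accumulation, consistent with CXCR2-dependent recruitment. Autofluorescence does not account for the pattern. We should report background-corrected signal as a relative measure, and tumour sections stained for a stem-cell-distinguishing marker would confirm cell identity and location.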